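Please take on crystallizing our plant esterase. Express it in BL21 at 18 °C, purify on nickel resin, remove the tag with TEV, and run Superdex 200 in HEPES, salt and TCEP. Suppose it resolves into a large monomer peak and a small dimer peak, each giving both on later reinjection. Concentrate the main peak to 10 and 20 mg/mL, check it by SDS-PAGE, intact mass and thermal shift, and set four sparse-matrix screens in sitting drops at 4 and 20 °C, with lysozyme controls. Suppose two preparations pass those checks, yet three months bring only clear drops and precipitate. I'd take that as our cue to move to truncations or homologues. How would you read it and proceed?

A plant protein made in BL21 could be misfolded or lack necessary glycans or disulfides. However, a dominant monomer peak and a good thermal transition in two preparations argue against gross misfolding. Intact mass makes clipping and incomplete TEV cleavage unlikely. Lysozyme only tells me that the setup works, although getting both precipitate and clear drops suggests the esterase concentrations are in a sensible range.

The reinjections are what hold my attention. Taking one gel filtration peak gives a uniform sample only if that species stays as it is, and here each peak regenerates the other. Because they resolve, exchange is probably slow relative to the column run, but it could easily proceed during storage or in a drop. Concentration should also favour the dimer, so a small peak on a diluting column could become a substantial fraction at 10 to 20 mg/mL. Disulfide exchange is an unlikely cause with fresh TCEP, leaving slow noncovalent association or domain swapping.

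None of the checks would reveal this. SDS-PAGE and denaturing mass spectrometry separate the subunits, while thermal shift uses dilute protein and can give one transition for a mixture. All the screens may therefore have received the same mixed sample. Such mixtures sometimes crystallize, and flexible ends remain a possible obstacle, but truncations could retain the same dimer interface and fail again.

So which sample has never had a trial? Every tray began with the monomer pool, and any dimer formed afterwards was surrounded by monomer. The dimer offers different packing surfaces and may hold flexible regions still, so it could crystallize where the monomer does not. Its small peak says little about that. Exchange slow enough to give two peaks should also give us a window in which freshly collected dimer stays enriched, with no need for a buffer that locks it in one state.

Supply looks like the obstacle, but the first chromatogram need not represent equilibrium. If concentrated protein gains dimer on standing, I can let it accumulate and harvest it. That wait has to come before the final column, since waiting afterwards would rebuild the mixture.

I would keep the construct and hold protein at several mg/mL at 4 °C for about three days, following it by analytical gel filtration until the dimer fraction levels off and stopping early if it aggregates. Then I would refractionate, pool the dimer without the valley, concentrate it and immediately set the same screens, with fresh monomer in separate trays. Success isn't assured, but I would move to truncations or homologues only after fresh dimer has failed too.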